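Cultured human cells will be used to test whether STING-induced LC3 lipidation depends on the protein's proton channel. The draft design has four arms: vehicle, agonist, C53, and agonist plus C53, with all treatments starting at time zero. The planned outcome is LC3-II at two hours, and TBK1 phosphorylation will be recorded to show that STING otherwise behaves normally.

Starting C53 at time zero is the critical detail. Alongside cGAMP or diABZI, it can leave STING stuck in pre-Golgi puncta with TBK1 still active, so phosphorylation without lipidation would not single out the channel. We will therefore base inference on a fifth arm, given C53 once imaging shows maximal Golgi STING but no LC3 puncta. That arm will be interpreted only after confocal microscopy confirms passage into and out of the Golgi. As laboratories report differing outcomes, we will also look for trapping in the time-zero arm.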